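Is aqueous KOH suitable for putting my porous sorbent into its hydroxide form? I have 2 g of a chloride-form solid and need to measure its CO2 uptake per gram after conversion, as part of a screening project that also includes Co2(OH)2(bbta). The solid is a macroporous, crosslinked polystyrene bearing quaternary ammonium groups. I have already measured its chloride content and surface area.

**Best answer:** The usual first choice is to wash with about 1 M KOH or NaOH, and that is right for your solid.

Strong base becomes a concern when it can pull metal out of a framework. When you make your Co2(OH)2(bbta) from Co2Cl2(bbta), for example, KOH can form significant Co(OH)2 and reduce uptake per gram. That exchange is better done with three day-long, room-temperature soaks in fresh 1 M aqueous ammonia, each at 1 mL per mg. Reports are mixed even there, so check that product by diffraction and elemental analysis.

Your polystyrene has no metal to lose, so it cannot form a metal hydroxide. Its chloride is simply a counterion, and a high hydroxide concentration helps displace it. Ammonia would convert it poorly.

Pack the wetted solid into a small column and slowly pass fresh, low-carbonate 1 M KOH through at room temperature. Continue until effluent acidified with nitric acid gives essentially no cloudiness with silver nitrate. Rinse to near neutrality with CO2-free water, avoid hot drying, and protect it from air until measurement.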